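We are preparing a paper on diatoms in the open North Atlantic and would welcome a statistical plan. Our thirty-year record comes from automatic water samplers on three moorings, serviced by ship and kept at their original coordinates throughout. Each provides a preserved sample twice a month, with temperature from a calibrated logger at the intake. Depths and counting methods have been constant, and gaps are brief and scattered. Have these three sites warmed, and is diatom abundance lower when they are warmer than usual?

Estimate the warming straight from your loggers, by fitting temperature = mooring effect + month effect + b × year + error to monthly means. The coefficient b answers your first question.

Long open-ocean plankton records need an extra check when they are collected along routes that move. Drifting toward colder water can offset the entire warming signal, so one then compares trends at sampled locations with those of the full regional grid. Your moorings stayed at their original coordinates, and you are asking about those sites. You can proceed with the standard analysis.

1. Set up that fit with one row per mooring per month. Treat mooring and calendar month as categories, and center year. Leave the brief gaps as missing.

2. Allow for dependence in the errors. Warm spells last for months and may reach all three sites, so use autoregressive errors with a shared time effect, or bootstrap blocks of years with the moorings kept together. Report 10 × b as degrees per decade, with its interval.

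3. Add a mooring-by-year interaction to see whether the sites have warmed at different rates. Give separate slopes if the differences matter.

4. Calculate temperature anomalies by subtracting each mooring's long-term mean for that calendar month. These express what you mean by warmer than usual.

5. Fit the diatom counts with a negative binomial model containing mooring, month, year and temperature anomaly, with the log of the volume examined as an offset. Allow for serial correlation here too. The year term helps keep an unrelated long-term change from being read as a temperature relationship.

6. Plot residuals against time, season and fitted values, and use smooth terms if curvature remains.

Present the slope as the temperature trend at your three sites. Describe the diatom coefficient as an association, since nutrients and mixing can vary along with temperature.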